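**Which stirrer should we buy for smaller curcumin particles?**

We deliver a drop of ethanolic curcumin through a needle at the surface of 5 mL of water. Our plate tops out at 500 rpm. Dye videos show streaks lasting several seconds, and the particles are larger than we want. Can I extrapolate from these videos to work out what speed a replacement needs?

Extrapolating from rpm alone could have you buying a stirrer you don't need. Releasing drops a few centimetres up can speed mixing around five- to eightfold, while doubling rpm buys around three- to fivefold. Sluggish stirring can erase the height advantage, so vary both together.

Clamp the needle at 0, 2 and 3.5 cm above the liquid and film each at three speeds, at least four times apiece. Compare mixing times against their scatter, since these ratios come from just one geometry. Check size, polydispersity and yield before ordering anything.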